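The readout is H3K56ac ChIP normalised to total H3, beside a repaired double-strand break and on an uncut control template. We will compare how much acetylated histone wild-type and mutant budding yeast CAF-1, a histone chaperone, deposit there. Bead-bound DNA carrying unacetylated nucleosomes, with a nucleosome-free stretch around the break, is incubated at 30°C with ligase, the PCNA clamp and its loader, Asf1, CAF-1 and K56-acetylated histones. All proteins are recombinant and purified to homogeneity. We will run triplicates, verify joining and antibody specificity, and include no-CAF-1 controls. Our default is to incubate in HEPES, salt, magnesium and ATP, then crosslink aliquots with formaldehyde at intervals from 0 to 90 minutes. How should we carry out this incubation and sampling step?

Let's start with whether the mark lasts 90 minutes. In an extract I'd worry about deacetylases erasing it, or acetyltransferases marking the resident nucleosomes. Here everything is purified, neither activity is added, and acetyl-lysine is chemically stable at 30°C. So K56ac should remain a faithful tag for the incoming histones, and inhibitors would have nothing to inhibit.

Could ATP run out? Suppose the loader is at 20 nM and turns over once a second throughout, which is generous. That uses about 0.1 mM in 5,400 seconds, and ligation adds very little. With ATP at the usual millimolar level, a regenerating system wouldn't buy us much.

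Space on the DNA will probably run out sooner, since a few hundred free base pairs hold only a nucleosome or two. A slow mutant could eventually catch up with wild type, which would trouble me with a single endpoint. But we're sampling from zero onwards, so we can compare the approach as well as the plateau. Similarly, ligation removes the sites where PCNA can load, but the loader is present from the start, and neighbouring nucleosomes should hinder loaded clamps from sliding away. That competition is part of the reaction we're measuring, and both CAF-1 versions face it.

Then there's histone that simply sticks to naked DNA or beads and gets fixed there. Asf1 should limit that, the no-CAF-1 reactions measure it, and the uncut template shows what happens without a break. Total H3 rises as new histone arrives, so the ratio won't be strictly linear in deposition, but it still ranks the two proteins on the same template.

Finally, will fixation work? HEPES has no primary amine to consume formaldehyde, and 1% formaldehyde is about 330 mM, vastly more than the protein present. Any lag in stopping the reaction is shared across samples and should be short relative to the time course.

I'd run it just as you've described, in HEPES, salt, magnesium and ATP at 30°C, crosslinking aliquots from 0 to 90 minutes.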